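A mouse darts into a drinking chamber, hears a tone and leaves within a second. In a hearing test, that counts as deliberately withholding a nose-poke, although the mouse probably never meant to drink. Such visits make responses to safe and punished tones look more alike. In general, observations that cannot carry an effect weaken the contrast among those that can.

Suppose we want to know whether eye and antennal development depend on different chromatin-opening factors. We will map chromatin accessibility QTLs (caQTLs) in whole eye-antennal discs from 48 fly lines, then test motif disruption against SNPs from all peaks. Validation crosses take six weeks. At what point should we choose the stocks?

Match the parts before setting a date.

| Hearing test | Motif test |
|---|---|
| All visits | SNPs in all peaks |
| Real attempts to drink | SNPs in regions where a factor acts |
| Probably idle visits | SNPs in other cell types' regions |
| Understated discrimination | Understated enrichment |

The pooled ranking will favour factors shared across the disc. Stocks chosen from it could cost six weeks and wrongly suggest that eye and antenna use the same regulators.

The remedies differ in one respect. Brief visits are excluded, but peaks irrelevant to one factor matter to another, so every group gets its own test.

Choose stocks only after testing within cell types. Define region sets from a single-cell ATAC atlas of the same tissue and stage, which can come from unrelated flies. Restrict both caQTLs and non-associated control SNPs to each set, run Fisher's exact tests, and correct across all motif and set combinations. Then order stocks for candidates expressed in the cells where their affected regions are open.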